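A sample can contain the very thing that stops us from measuring it. DNA from a sheep's nasal swab may test negative for a respiratory bacterium, then positive when diluted tenfold. Dilution removes target, but it also weakens inhibitors of the test, and that benefit can outweigh the loss.

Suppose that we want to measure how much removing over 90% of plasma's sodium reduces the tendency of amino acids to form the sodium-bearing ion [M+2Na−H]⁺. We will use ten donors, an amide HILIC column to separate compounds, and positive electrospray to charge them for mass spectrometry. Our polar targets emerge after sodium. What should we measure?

Again, one step reduces both an ingredient of the signal and an obstacle to detecting it. Here sodium is both, since it builds these ions but also stifles the spray. Peak size alone could therefore suggest that desalting encourages sodium binding.

Desalting can indeed enlarge these peaks for polar amino acids emerging after sodium, probably because restored ionization outweighs the reduced supply. Only the earliest, least polar ones are known to shrink. Simple dilution would not answer our question, so split each plasma into desalted and untreated portions. Record protonated and sodium-bearing peak areas separately, then calculate the sodium-bearing share of each compound's total. Report both share and area, because the first may fall while the second rises.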